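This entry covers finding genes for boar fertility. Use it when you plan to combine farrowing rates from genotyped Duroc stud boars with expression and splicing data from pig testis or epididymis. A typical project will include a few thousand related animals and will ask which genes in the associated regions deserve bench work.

Run recessive scans beside the additive one, and try both inputs downstream if recessive peaks are stronger. This recovers otherwise missed candidates for Brown Swiss bull fertility. It may not carry over to pigs, so let the comparison decide.

1. Code reference homozygotes, heterozygotes and alternate homozygotes as 1/0/0 and 0/0/1, because additive coding dilutes recessive effects. Require minor allele and tested homozygote frequencies above 0.5% to avoid tiny groups.
2. Retain each variant's more significant recessive result. Negate 1/0/0 effects so that all describe the alternate allele.
3. Give both inputs to S-PrediXcan with identical dosage-based, breed-matched models, so that only the coding differs. Apply Bonferroni correction.
4. Run coloc.abf on both within ±5 Mb of peaks reaching P < 5×10⁻⁸ in either scan. Require PP.H4 > 0.8 and PP.H3 < 0.5 to favor shared signals.
5. If recessive input adds genes, repeat steps 1–3 on simulated null traits that preserve relatedness, since gene P values may be inflated. Use empirical thresholds if they are.
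6. Label survivors as candidates, since a linked bystander can pass, and send them for bench work. If both lists match, keep the additive analysis.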